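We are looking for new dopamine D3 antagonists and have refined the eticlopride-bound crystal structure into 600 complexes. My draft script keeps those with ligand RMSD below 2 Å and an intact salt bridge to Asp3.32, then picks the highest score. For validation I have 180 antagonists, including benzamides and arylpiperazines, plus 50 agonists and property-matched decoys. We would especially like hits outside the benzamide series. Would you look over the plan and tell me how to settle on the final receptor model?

Remove both filters from the script, since either could throw away your best model. Eticlopride will be gone when you screen, and a pocket formed around a flipped copy, or one without the salt bridge, may accommodate arylpiperazines well. Refinement tends to favor the ligand's own chemotype, so even a near-native model can gain benzamides and lose to the crystal overall.

First, set aside antagonists from each series for a final check. Rank all 600 complexes by an equally weighted sum of normalized docking and protein-quality scores, and keep roughly 25. First place here often isn't first in screening.

Next, describe those complexes and the crystal with interaction fingerprints. For every pocket residue, record hydrophobic and aromatic contacts, ionic contacts by sign, and strong and weak hydrogen bonds by donor or acceptor role. Calculate Jaccard distances as 1 − (interactions in both / interactions in either) and cluster hierarchically. Begin at a cutoff of 0.6 and move it until the dendrogram yields a handful of clusters.

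Now comes the decisive choice. Take the highest-ranked member of every cluster, singletons and flipped poses included. If computing time allows, take small clusters whole.

Dock antagonists, agonists and decoys into these models and the crystal three times, retaining each compound's best score. Evaluate antagonists versus decoys and, separately, versus agonists. For each comparison, find the area A under true-positive rate against the square root of false-positive rate. Convert it to 100 × (A − 1/3)/(2/3), on which chance scores zero.

Finally, calculate each series' enrichment at 1%, 5% and 10% as its recovered fraction over the library fraction selected. Prefer models that retrieve non-benzamides, check whether a single series explains the improvement, and verify with the withheld antagonists. Use the crystal if it comes out ahead.

This advice rests on limited retrospective evidence, and good screening does not make an unusual pose physically correct.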